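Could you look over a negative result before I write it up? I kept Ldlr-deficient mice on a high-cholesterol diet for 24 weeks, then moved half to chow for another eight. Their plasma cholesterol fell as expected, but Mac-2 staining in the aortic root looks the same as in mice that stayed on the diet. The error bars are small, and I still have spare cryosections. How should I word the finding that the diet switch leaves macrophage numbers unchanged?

Your data cannot yet support that sentence. Mac-2 is galectin-3, and many macrophages in advanced plaques lack it. Withdrawing cholesterol tends to raise the share that stains, so cells can disappear while the signal holds steady. If that share doubled, a flat result would mean half as many macrophages, however small the error bars.

Take three to five spare sections from every mouse and label CD68, galectin-3 and nuclei together. Count over the full lesion, and let CD68 answer your question about numbers. Include a smooth muscle actin stain, as some CD68-positive cells may derive from smooth muscle.

Next, divide each animal's double-positive count by its CD68-positive count to obtain f, and present that as its own result. The chow-to-diet macrophage ratio should roughly equal the Mac-2 ratio × f(diet)/f(chow). Use this only to cross-check CD68, with f from your own mice.

Until then, write: "We detected no difference in Mac-2-positive area; total macrophage content was not determined."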